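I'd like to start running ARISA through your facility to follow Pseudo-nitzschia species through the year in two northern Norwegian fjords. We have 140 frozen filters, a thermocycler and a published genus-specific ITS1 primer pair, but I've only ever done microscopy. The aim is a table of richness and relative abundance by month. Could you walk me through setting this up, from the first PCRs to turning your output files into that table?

Start with a pilot of about eight filters, including some with known species from your microscopy. Order the forward primer FAM-labelled, and extract with a plant DNA kit plus bead beating, including an extraction blank.

Run duplicate 25 µL PCRs with 1 to 10 ng DNA, 0.4 µM of each primer and the published cycling conditions, keeping to about 30 to 35 cycles. Include a no-template control and a known culture, and check products on agarose. Clean them up and send us undiluted, 1:10 and 1:50 aliquots with the expected size range, so we can settle the loading and size standard. Then process the rest identically, mixing months and fjords across plates.

Open the resulting .fsa files in Peak Scanner or GeneMapper, check the ladder, and export sizes and areas. In R or Excel, discard peaks below about 100 RFU or 1% of total area, group the rest into 1 bp bins, and keep those in both duplicates.

Sequence local cultures or clones before naming peaks, because species can share lengths and measured sizes can be a few bases off. Label each bin as confirmed Pseudo-nitzschia, non-target or unassigned. If your primers are PnAll, they also amplify the cold-water diatom Fragilariopsis oceanica (190 bp after size correction), and counting it could create a false seasonal pattern.

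Richness is the number of confirmed Pseudo-nitzschia species, and relative abundance is each one's share of their summed area (undefined if there are none). Average these by fjord and month. Report other peaks separately, and sequence any unassigned ones whose inclusion would change your conclusions. Keep counting cells too, since ITS copy number varies and peak shares only approximate cell proportions.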